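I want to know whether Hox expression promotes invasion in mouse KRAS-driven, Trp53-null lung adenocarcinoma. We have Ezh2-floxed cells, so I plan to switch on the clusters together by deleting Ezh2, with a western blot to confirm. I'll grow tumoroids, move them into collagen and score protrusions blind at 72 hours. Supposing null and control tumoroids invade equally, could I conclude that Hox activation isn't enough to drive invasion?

You are changing one thing in order to change a second, and verifying only the first. Links of that sort often depend on context: taking away a repressor can release a gene under one set of growth conditions and leave it shut under another. If the middle step never occurs, a negative result says nothing about it.

Your blot would establish that EZH2 is gone, but your conclusion needs Hox to be on. In this model, that follows in monolayers. In tumoroids and freshly sorted tumor cells, Hox genes remain unexpressed. Unless the collagen step changes that, you'd be comparing two Hox-silent cultures and dismissing a hypothesis you never tested.

Null tumoroids keep H3K27me3 at Hox promoters despite losing it widely elsewhere, which is probably why those genes stay quiet. The responders are instead lineage genes that lose the mark, such as Foxp2. So even a difference in invasion couldn't simply be credited to Hox.

Equal invasion would show only that Ezh2 loss has no detectable effect in your assay. Measure absolute Hox transcript levels in the tumoroids as assayed, and don't substitute RNA from a flat culture of the same cells. To test your actual question, express the Hox genes of interest directly, and confirm that they are on in the tumoroids before scoring invasion.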